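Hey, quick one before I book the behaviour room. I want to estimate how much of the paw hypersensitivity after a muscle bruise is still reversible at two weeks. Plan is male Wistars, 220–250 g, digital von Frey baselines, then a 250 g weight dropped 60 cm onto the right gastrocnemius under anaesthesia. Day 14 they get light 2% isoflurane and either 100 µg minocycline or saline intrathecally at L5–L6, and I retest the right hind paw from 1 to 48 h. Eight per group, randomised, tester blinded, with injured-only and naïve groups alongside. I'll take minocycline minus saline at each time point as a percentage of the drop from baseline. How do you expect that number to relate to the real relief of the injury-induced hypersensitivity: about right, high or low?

Von Frey testing was built around animals that can feel the probe and lift the foot normally, so the question is whether yours still can. A bruised calf could impair withdrawal, but paw lifting relies largely on flexors you haven't struck, gait should have mostly recovered by day 14, and both injected groups share any remaining deficit.

The more serious possibility is that the injection raises thresholds through numbness or weakness, which would look like relief. Puncture, volume and isoflurane effects subtract out with saline, and light isoflurane should have worn off within an hour. That leaves minocycline itself, which you aren't testing in uninjured rats. If injury lowers thresholds by roughly 20 g, it would need to add about 4 g independently of injury to inflate your result by 20 percentage points. That is unlikely, because this is a conventional intrathecal dose that generally leaves normal thresholds and motor function alone. The hydrochloride is acidic, so check the solution's pH, but a small bolus is unlikely to have a lasting effect.

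Your denominator also assumes a stable baseline in growing rats. Two weeks' drift should be small beside a clear injury effect, and your naïve group will show it.

I expect the number to be about right, so book the room. Describe it as the fraction reversed by this dose of minocycline at each time point, since established hypersensitivity may respond only partly, and the remainder could still be reversible by other means.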